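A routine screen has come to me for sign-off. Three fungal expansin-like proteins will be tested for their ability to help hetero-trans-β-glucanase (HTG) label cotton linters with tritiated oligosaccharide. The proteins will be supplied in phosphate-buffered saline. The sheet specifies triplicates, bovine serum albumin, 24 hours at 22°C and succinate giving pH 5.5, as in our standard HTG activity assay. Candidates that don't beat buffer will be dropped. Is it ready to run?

This recipe was developed to show an enzyme working, and is now being asked to show something improving that enzyme. The size of an improvement can vary with conditions quite differently from the underlying rate. A screen at one inherited setting can therefore reject good candidates while its baseline looks perfectly healthy. Here, all three fungal proteins might be discarded because of a pH chosen for HTG alone.

I have a specific reason for suspicion. On cellulose, the bacterial expansin EXLX1 stimulates HTG most at pH 4.5, moderately at 6 and 6.8, and insignificantly at 5.5. With the cause unknown, I can't say whether fungal proteins share the dip.

I won't sign yet. Each candidate needs comparing with buffer at all four pH values, with EXLX1 alongside as a reference. Because phosphate shifts the pH, I'll adjust the succinate using scaled-up mock mixtures. After subtracting inactive-HTG blanks, I'll choose for each protein the pH with the biggest reproducible ratio to buffer, provided counts are well above background. Albumin stays in every tube at 0.33 mg/ml, and any hit gets retested with more. EXLX1's effect withstands a large excess, whereas a nonspecific protein effect should fade.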